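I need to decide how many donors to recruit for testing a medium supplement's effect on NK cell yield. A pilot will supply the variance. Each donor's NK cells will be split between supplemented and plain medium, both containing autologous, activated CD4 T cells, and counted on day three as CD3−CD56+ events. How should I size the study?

Differing donor baselines are the obvious worry, but each donor supplies both arms. What bothers me is letting one component vouch for a cell after days of mingling, since components can persist away from their owners. An inner-ear hair bundle can outlast its cell body after cisplatin and still be tallied as alive.

For me, stray CD3 would turn NK cells into apparent T cells. If the supplement changes contact, the loss could differ between arms, distorting both effect and variance. More donors wouldn't remove that bias.

NK cells do pick up CD3 under these conditions, from a few percent of them to roughly 40%, so no fixed correction will serve. I'll dye them with CFSE before the pilot, count live labelled singlets with NK markers, including CD3-dim ones, and calculate donor numbers from the paired differences in those counts.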